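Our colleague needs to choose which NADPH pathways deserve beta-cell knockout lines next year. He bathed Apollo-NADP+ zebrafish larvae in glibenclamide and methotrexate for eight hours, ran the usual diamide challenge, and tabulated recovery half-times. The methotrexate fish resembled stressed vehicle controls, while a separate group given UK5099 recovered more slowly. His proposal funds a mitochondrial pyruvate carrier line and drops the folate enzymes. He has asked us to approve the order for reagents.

The pyruvate line is reasonable, but these data cannot justify dropping the folate candidates. Stress appears to expand the NADP+ pool and recruit folate cycling to keep it reduced. Methotrexate present throughout may also inhibit NAD kinase, preventing that expansion and making a contributing pathway look dispensable. Reanalysing those traces will not restore the missing effect.

Before ordering, he should repeat the full eight hours of 20 µM glibenclamide, with 50 µM methotrexate or vehicle added for the final hour. He should retain continuous co-treatment and include unstressed controls, using 10 to 15 fish per group.

His table also needs a plateau column. After five minutes of baseline, five of diamide and ten of washout, he should subtract anisotropy at minute 5 from that at minute 20, leaving fitted plateaus unconstrained. Late methotrexate is expected to lower this value while sparing half-time.

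If that deficit appears specifically in stressed fish, folate enzymes belong on the shortlist. Because the evidence rests on drugs, he should corroborate it with LY345899 and measure NADP pools before citing the kinase mechanism.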